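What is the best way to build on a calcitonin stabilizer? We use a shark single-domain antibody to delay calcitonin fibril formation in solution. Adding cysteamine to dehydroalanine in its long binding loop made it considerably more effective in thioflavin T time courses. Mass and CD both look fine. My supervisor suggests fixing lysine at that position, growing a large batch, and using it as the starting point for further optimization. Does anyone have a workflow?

Going straight to lysine would assign your large batch a potency it may not have. It might not even equal the parent. Dehydroalanine formation destroys the residue's chirality, and cysteamine addition returns a D/L mixture. An active D epimer or a slightly rearranged loop could explain your gain, and both are compatible with normal mass and CD. Neither cause is proven, and the frequency of this problem is unknown, so test your own protein.

1. Run the decisive comparison first. In one dilution series, assay parent, adduct, lysine mutant, and lysine mutant put through identical chemistry. The last tells you whether treatment alone produces the benefit.

2. Place the adduct at adjacent positions to look for a general charge effect. Also treat the parent and confirm that its mass stays constant, to exclude reaction at native disulfides.

3. Fit unseeded curves for k₊kₙ and k₊k₂, where k₊ describes elongation, kₙ primary nucleation and k₂ secondary nucleation. Measure elongation separately with about 30% preformed seeds. Accept lysine only if both its dose response and its mechanism agree with the adduct's.

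4. Until then, plan for chemical production. At small scale, treat reduced, desalted cysteine precursor at 75–100 μM with 500 equivalents of 2,5-dibromohexanediamide at pH 8 and 37°C for five hours. Cysteamine at 500–1,000 equivalents then needs roughly an hour at an accessible site. Choose the actual times by LC-MS, and recheck activity after scaling, since epimers weigh the same.

5. Optimize with related thiols, such as dimethylated cysteamine, and monitor melting temperature alongside inhibition.

If you want to explore the cause, alkylate the precursor with 2-bromoethylamine. This gives the same side chain in the L configuration only. It is a reasonable but unvalidated control, and weaker inhibition would point toward something particular to the dehydroalanine route.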